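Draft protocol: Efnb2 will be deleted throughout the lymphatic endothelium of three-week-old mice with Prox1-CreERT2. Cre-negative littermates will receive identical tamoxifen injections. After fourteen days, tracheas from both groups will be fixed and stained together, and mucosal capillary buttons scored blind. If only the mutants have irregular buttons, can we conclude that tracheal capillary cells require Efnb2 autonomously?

Comments: Fixation artefacts are the familiar concern, but processing both groups together deals with that.

Less obviously, the manipulation reaches both the cells being scored and the conduits serving them. Cells can deteriorate simply because those conduits fail. Here the collectors draining the trachea also lose Efnb2, so a secondary injury could be misreported as an intrinsic requirement.

In young ear skin, collector disruption disorders buttons in unrecombined capillaries within a fortnight and without provocation, probably by impairing drainage. The trachea may behave likewise, so your result would leave autonomy possible but unproven, and even capillaries that escape deletion might be abnormal. Add these steps:

1. Find a driver that damages the draining collectors while sparing tracheal capillaries, verified by reporter.
2. Compare its capillary buttons with those of tamoxifen-treated control littermates.
3. If they are abnormal, check that collector damage comes first and tracer clearance is impaired.
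4. Before claiming autonomy, reproduce the defect by sparse or capillary-restricted deletion with healthy collectors.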